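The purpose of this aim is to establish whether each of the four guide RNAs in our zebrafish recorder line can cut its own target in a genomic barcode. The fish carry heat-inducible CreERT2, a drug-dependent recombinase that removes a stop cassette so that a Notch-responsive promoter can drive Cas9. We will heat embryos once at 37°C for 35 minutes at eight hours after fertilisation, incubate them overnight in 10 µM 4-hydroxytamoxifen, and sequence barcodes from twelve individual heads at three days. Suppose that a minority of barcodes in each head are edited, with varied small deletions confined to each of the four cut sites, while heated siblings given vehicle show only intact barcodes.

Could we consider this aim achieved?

Small deletions at the expected positions are what we get when Cas9 cuts and end joining repairs the break imperfectly. Barcode sequencing is normally used to distinguish lineages, which requires abundant, diverse edits, but here we only need evidence of cutting at each target. That difference matters when we consider the low edited fraction. A cell must respond to heat, recombine under the drug and activate the Notch promoter before it makes Cas9, so many cells in a head will never have the enzyme. Their intact barcodes limit what we can say about efficiency, but do not undermine the edits we see.

Could those edits have arisen during amplification or sequencing? Polymerase slippage can produce small deletions, particularly in repetitive stretches, but it would affect the same barcode in vehicle siblings too. Those are intact, and the treated fish have varied lesions precisely where cutting is expected. The siblings were also heated, so neither heat damage nor an inherited barcode variant explains the difference.

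We should also ask whether one active guide could make its neighbours look functional. In a compact array, repair of one break can erase an adjacent target, and two breaks can remove everything between them. Either would leave a deletion extending across sites. Ours are confined to each site, which points to four separate cutting positions. A guide could cut another's target if the two were nearly identical, but nothing described suggests that, and recognition requires extensive pairing with the target.

Finally, an early edit can be copied into many descendants, making one event look like many. That would distort a ranking of the guides, but different deletions at the same site still require separate repair events, and we have sampled twelve animals individually.

Yes, we can consider the aim achieved, with high confidence. Each of the four guides can direct cutting of its own target in the genomic barcode under these induction conditions.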